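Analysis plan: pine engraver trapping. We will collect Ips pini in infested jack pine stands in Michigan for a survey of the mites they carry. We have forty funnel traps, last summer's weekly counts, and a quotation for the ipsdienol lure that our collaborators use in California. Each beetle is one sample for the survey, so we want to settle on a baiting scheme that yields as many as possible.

Pheromones vary among populations, so a lure that works elsewhere may catch poorly here. Even regional products can be mismatched. Eastern spruce beetles come several times more readily to their own blend of MCOL and seudenol, with spruce terpenes, than to the frontalin-based Atlantic lure. That recipe does not transfer to Ips, and our gain is unknown.

We will first obtain emission profiles from local males and build matching blends, including a version without ipsdienol to test whether the classic component is needed. These will run against the commercial lure in ten randomized complete blocks, with traps at least 15 m apart and host terpenes held constant.

Counts will be summed per trap by species and sex. A lost collection removes that date for its whole block. We will fit the Poisson mixed model count ~ lure + (1 | block), check overdispersion, and use a likelihood ratio test followed by Tukey-adjusted contrasts. After reviewing predator bycatch, we will divide our target count by the chosen lure's catch per trap to set trap numbers.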